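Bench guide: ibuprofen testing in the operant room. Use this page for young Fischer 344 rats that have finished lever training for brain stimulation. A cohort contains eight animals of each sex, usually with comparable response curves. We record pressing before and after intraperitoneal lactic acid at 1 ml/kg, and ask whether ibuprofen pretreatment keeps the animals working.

1. Pilot ascending concentrations within each sex, because similar baselines can conceal different sensitivities. Evidence is limited and labs disagree, so verify locally.
2. Match partial reductions in maximal rate, expecting about 1.8% for females and 5.4% for males. Sharing the weaker solution can make ibuprofen look male-specific.
3. Withhold 5.4% from females. One injection may nearly extinguish pressing, without full recovery in two weeks.
4. Require the original baseline before retesting, since same-session changes mask carryover.
5. Analyze the sexes apart, because their challenges differ.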